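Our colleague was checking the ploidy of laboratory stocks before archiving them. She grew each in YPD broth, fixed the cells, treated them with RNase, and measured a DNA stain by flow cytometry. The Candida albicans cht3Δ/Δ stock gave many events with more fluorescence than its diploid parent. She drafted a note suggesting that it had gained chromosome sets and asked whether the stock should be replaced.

She should keep the stock for now. Cells missing Cht3 stay attached after division in YPD broth, and the cytometer adds together all the nuclei in a chain. Ordinary diploids can therefore look polyploid. Tight gating might leave an unrepresentative minority, while sonication may not sever the septa.

The better test starts with different growth conditions. She should streak mutant and parent on Winge agar (w/v: 0.3% yeast extract, 0.2% glucose, 2% agar), incubate for 24 hours at 30°C, and restreak for a further 14 hours at 30°C. The cells should then go directly into PBS for washing and fixation, with no liquid culture between.

The mutant is expected to separate normally on these plates, although this is not extensively documented. She can verify it by comparing cell bodies per particle across a few hundred particles of each strain. After gating singlets by area versus width in forward and then side scatter, she should confirm that similar fractions remain. Only then would shifted DNA peaks support a change in ploidy.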